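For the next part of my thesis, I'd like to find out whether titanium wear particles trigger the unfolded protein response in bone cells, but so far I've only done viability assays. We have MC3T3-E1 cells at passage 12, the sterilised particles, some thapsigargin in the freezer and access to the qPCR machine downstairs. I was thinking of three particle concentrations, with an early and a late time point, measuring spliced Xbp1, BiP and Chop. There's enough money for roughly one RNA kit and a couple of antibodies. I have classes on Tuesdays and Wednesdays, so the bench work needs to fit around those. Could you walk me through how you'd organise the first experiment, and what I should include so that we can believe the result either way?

I'd seed 12-well plates on Monday to reach about 40% confluence on Thursday, dose that morning, and harvest at 6 and 24 hours, while still subconfluent. If the schedule slips, keep at least 24 hours between seeding and dosing, because replating alone triggers temporary Xbp1 splicing in MC3T3-E1 cells. Use vehicle, 100 nM thapsigargin and three particle doses that keep viability above 80%. Three independent weeks makes 30 preps, within one 50-prep kit.

Dose into the existing medium, since feeding can shift baseline stress. Test the particles for endotoxin, sonicate them just before use, and spin them out of lysates before loading columns.

Measure your three targets, total Xbp1 and two reference genes. Spike particles into one spare thapsigargin lysate to check for assay interference.

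A reproducible, dose-related rise supports activation. A negative is convincing if thapsigargin works and microscopy shows particle uptake. Save the antibody money for BiP and CHOP once you know the timing.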